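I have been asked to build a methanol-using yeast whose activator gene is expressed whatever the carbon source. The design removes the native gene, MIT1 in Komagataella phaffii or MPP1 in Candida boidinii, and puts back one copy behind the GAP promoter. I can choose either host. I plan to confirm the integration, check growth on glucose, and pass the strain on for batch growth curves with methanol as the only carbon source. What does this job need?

That one GAP-driven copy would be the cell's entire supply of a regulator that methanol normally induces. GAP is called strong, but a single copy makes too little activator on methanol. Alcohol oxidase and dihydroxyacetone synthase transcripts drop, K. phaffii grows slowly, and C. boidinii does not grow. My glucose check would let either strain through.

The host therefore matters. Two copies bring K. phaffii back to normal growth, whereas even three leave C. boidinii slow. Anyone who needs full growth in C. boidinii, or the usual expression response to methanol concentration, should have one copy under the native promoter.

My release test has to use methanol. I will verify copy number in two or three clones and follow them for several days alongside a native-promoter strain, with our working methanol concentration as the only carbon. If they fall behind, I will add a copy and repeat, going back to the native promoter if that fails.

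Since the request is for constitutive expression with growth on methanol, I will build K. phaffii with two GAP-driven copies.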